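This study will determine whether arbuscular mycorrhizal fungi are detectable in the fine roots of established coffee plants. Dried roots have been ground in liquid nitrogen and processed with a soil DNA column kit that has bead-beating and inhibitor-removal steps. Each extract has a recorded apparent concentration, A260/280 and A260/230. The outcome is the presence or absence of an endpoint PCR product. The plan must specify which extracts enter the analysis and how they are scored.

Every extract will proceed to PCR, including those with A260/280 near 1.1 and A260/230 near 0.3. A purity cutoff would discard usable DNA, because root compounds that distort absorbance need not inhibit a diluted reaction, and a short, multicopy target requires little template.

Extracts will be diluted to a nominal 20 ng/µL (dilution factor = reading ÷ 20), although the true concentration is probably lower. Each 25 µL Taq reaction will contain 2 µL of template and 1 µM each of AMV4.5NF and AMDGR. Amplification will comprise 35 cycles of 95 °C (45 seconds), 58 °C (45 seconds) and 72 °C (60 seconds).

A distinct product near 300 bp will count as positive provided the no-template control is blank. Faint, much smaller products will be treated as probable primer dimers. Negatives will be repeated at higher and lower input and spiked with amplifiable DNA. Failure of the spike will indicate inhibition, whereas its success will suggest insufficient target.

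Because validation is sparse, a subset will be run first and its products sequenced. No conclusions about abundance will be drawn.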